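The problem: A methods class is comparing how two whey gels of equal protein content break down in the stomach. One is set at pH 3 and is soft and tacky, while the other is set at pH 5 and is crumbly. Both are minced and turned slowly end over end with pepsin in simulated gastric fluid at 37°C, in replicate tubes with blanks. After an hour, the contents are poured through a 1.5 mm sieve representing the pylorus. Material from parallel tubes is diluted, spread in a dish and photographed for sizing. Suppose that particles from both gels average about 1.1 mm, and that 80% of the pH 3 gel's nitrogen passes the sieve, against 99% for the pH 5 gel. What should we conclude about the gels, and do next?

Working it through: The tempting reading is that the pH 3 gel breaks down more slowly and would stay longer in the stomach. Yet the photographs give both gels the same average size, below the mesh opening, so the two measurements need reconciling first.

Different protein contents cannot explain the gap, because these are matched, and the blanks account for nitrogen from pepsin. The pH 5 gel might raise the fluid's pH, but that should slow pepsin, whereas this gel passes more completely. Neither result measures protein digestion anyway, since intact crumbs pass along with dissolved peptides.

A coarse tail is a more serious possibility. A few large pieces could hold a fifth of the nitrogen while barely moving an average based on particle counts. The means cannot exclude that, although such pieces should be visible in the photographs.

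Then there is the sieve itself. Sieving sorts by size when particles arrive separately and do not stick to each other or the mesh. Crumbs plausibly behave that way, but the pH 3 gel is tacky. Slow tumbling could gather its fragments into clumps, and pouring could leave them stuck to the wires. Diluting and spreading the parallel sample would separate those same fragments, so the photographs would miss what the sieve encountered. A stomach squeezes and flushes its contents, and might readily pass material that sits on a passive screen.

I think sticking is the likelier explanation, though it remains unproven, and the two explanations predict different things. Loosely attached small fragments should wash through, while large intact pieces should stay behind. Repeat the digestion and, after the usual pour, gently rinse each sieve with a fixed volume of cold, enzyme-free gastric fluid, without rubbing. Measure nitrogen in the first filtrate, the rinse and the residue. If the pH 3 total approaches 99%, the gap was mainly adhesion, whereas persistent firm pieces would support less breakdown.

For now, conclude only that more of the pH 3 gel stays on an unrinsed sieve, and make no claim about slower digestion or emptying until that wash is done.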